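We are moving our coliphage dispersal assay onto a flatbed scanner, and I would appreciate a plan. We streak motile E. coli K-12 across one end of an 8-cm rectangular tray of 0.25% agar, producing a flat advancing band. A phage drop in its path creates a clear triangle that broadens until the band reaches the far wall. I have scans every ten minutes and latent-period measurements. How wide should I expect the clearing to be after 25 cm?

It could be only a narrow trail at that distance. Lysed cells leave attractant behind, which turns the band on either side toward the opening. The two sides can merge while continuing to carry a confined infection. Extending your triangle ignores that turn, so the priority is a longer run.

1. Passage leading-edge cells until their speed is stable, because faster mutants will deform the band.
2. Use a broad tray that allows the full 25 cm of travel. Closure may take on the order of 15 cm, although you must establish the distance for your flat front.
3. Keep your agar concentration, place phage about 2 cm ahead of the streak, and overlay mineral oil. Try doses from a few particles to about 10,000.
4. Scan for at least 48 hours, continuing until the band reaches your target. Subtract successive scans to distinguish the front from delayed lysis.
5. Plot the gap at the front. Accept a final width only once it levels off and the infection keeps pace with the band.

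For other layouts, build a reaction-diffusion-advection model. Two choices matter most: keep nutrient R separate from attractant a, and divide infection into L ≈ 1/CV² stages, using your latent period's coefficient of variation. A merged resource or a single exponential stage can falsely preserve the triangle.

Let infected cells swim and consume but not divide. Set drift to χ∇ln[(1+a/a₋)/(1+a/a₊)], where a₋ and a₊ bound the sensing range. With growth half-saturation constant K and f = R/(R+K), use lysis rate ηf and burst size 1+βf, so starved regions do not clear too fast. Taper phage reactions off below one virion per grid cell.

Fit χ and bacterial diffusion to band speed, compare successive outlines, and predict a point inoculation without refitting. These predictions cover days on uniform agar and exclude resistance evolution.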